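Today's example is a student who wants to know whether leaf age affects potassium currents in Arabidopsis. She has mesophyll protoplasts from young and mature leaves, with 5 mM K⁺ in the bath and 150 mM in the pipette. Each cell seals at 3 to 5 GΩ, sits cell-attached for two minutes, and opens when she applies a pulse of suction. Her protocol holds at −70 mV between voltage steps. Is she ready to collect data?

Keep the hold at −70 mV, near the potassium equilibrium potential, and record. Negative holding becomes a concern when Arabidopsis leaf protoplasts enter whole-cell mode before a gigaseal has formed. In those cells, inward current often grows until the cell is lost, so you would let them settle at a 0 mV command and return there between pulses. But notice the order of events here. She has a stable seal of several gigaohms first, and then ruptures the patch herself. She can follow her protocol, with the usual checks of access and holding current.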